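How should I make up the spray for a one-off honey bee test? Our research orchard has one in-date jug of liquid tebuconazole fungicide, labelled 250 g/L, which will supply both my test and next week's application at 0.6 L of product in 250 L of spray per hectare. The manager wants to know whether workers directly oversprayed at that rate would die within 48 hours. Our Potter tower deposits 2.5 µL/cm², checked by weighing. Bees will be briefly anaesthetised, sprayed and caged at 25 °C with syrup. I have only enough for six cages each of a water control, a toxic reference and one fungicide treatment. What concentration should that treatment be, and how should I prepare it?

The orchard will put 0.6 L of product into 250 L of spray, which is 2.4 mL per litre. At 250 g/L, that gives 0.6 g of tebuconazole per litre and 150 g per hectare.

The tank concentration only reproduces that rate if your tower lays down the same volume per area. A hectare is a hundred million square centimetres, so 250 L spread over it is 2.5 µL/cm², exactly your weighed deposit. No correction is needed, and both deliver 1.5 µg of active ingredient per square centimetre. Orchard deposits will vary with foliage and distance from the nozzles, but this is a reasonable representation of the rate the manager asked about.

A worker presents roughly half to one square centimetre, so she should receive one or two microlitres carrying about a microgram of tebuconazole. That is far too little liquid to drown a bee weighing around 100 mg, and the water control shares the wetting, chilling and anaesthesia. I would expect little mortality from that dose, although that is for the test to establish.

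Solvents and surfactants could matter as much as the active ingredient, but using the orchard's own jug includes them in the right proportions. It also makes an assay of the label strength unnecessary, since any small discrepancy will apply to both sprays. Chemical breakdown should be negligible over the hour or so you need. Settling or creaming could happen sooner, but ordinary mixing deals with that. A stronger treatment for a safety margin would leave you unable to say whether any deaths would occur at the intended rate.

Use 2.4 mL of product per litre, equivalent to 600 mg/L tebuconazole. Shake the jug well, pipette 1.20 mL into a 500 mL volumetric flask partly filled with the water the orchard sprays with, rinse the tip into it, and make up to the mark. Use that same water for the control, with no added wetter in either. Prepare it on the day and invert it before each spraying. I am very confident this is the right treatment.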